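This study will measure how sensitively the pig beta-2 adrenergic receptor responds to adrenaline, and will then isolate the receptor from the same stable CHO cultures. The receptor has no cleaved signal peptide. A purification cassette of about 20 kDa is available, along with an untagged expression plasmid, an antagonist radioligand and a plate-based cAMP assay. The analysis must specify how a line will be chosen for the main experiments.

We will try the cassette at the N-terminus first, and accept a line on the basis of full adrenaline curves compared with untagged receptor at similar surface expression.

Antagonist binding and a single high dose are insufficient for acceptance. In stable HEK293 lines, human A2A receptor bearing a C-terminal protein G/streptavidin-binding peptide cassette binds antagonist tightly and attains a comparable cAMP maximum. Even so, it needs about 20 to 30 times more agonist than with the same cassette at the N-terminus. This is not established for the pig receptor or for CHO cells, so our own comparison will govern the choice.

Why does the A2A fusion lose potency? The cassette probably gets in the way of coupling to Gs, though those lines also have less receptor, which may explain part of the loss. Our decision does not depend on settling the mechanism, because we will measure potency directly while holding surface expression similar.

The analysis will have six steps.

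1. We will isolate independent tagged and untagged clones and measure surface receptor by the same method in each.
2. We will select clones with similar surface levels, since receptor number itself affects potency.
3. We will assay them side by side over adrenaline concentrations spanning baseline to plateau, with independent repeats.
4. We will fit each curve and report its maximum and half-maximal concentration (EC50) separately.
5. We will calculate the shift as the mean log EC50 of tagged receptor minus that of untagged receptor, and compare it with the variation between repeats and clones.
6. We will interpret a positive shift beyond that variation as impaired signalling, even when the maxima agree.

Any alternative placement will face the same test. Constructs that lose potency will be excluded, and a line that preserves it will be expanded for the main experiments.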